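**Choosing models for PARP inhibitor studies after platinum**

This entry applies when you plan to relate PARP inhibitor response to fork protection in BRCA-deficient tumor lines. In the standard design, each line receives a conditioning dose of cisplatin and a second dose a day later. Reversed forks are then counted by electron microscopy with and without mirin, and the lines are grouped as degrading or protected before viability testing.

The conditioning dose makes mirin rescue an unsafe basis for grouping. In conditioned BRCA1-null ovarian cancer cells, rescue occurs with no degradation visible on DNA fibers, and other lines may behave similarly.

1. Run fibers on each line with and without mirin, using both doses. Single-dose data cannot substitute, because conditioning can abolish tract shortening.
2. Measure first-label tracts on at least 150–200 two-color fibers per condition, since individual lengths vary widely.
3. Score daughter-arm gaps, excluding the junction. Mirin can also reduce detectable gaps, which reversal counts alone would miss.
4. Where tracts are intact, try scoring reversal with and without mirin in identically treated BRCA-proficient cells, including unconditioned controls. Low reversal that rises suggests mirin is channeling forks toward reversal. High, unchanged reversal is uninformative, as conditioning induces little or none of the repriming enzyme PRIMPOL there.
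5. Group the lines last, so that a mistaken label does not distort the drug comparison. Call a line degrading only when mirin prevents its tract shortening, and list other rescued lines separately as having mirin-sensitive reversal.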